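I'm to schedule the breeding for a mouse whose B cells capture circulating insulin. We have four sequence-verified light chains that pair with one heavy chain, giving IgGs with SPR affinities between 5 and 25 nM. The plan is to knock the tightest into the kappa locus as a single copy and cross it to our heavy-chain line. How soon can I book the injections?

Copy number and insertion site are the usual anxieties with a new line, but a targeted single copy disposes of both. What bothers me is that we're choosing a molecule in one form and employing it in another. A binding constant describes the format in which it was measured, and close competitors can change places when the format changes.

Our numbers belong to soluble IgG, while the mouse will depend on a membrane receptor. SPR can misrank anti-insulin B cell receptors even with monomeric antigen and equal receptor levels. The evidence is narrow and the reason unknown, but I could spend a year breeding the poorer captor.

So the booking waits for a cell assay. I'll transduce all four light chains, plus a nonbinding control, into IL-7-cultured marrow from RAG-deficient heavy-chain mice. Within one narrow gate of Fab-stained surface immunoglobulin, I'll titrate singly biotinylated insulin, including mouse insulin, from 0.1 nM to 10 µM, then follow dissociation in excess unlabeled insulin. I'll book injections for whichever receptor is most occupied near physiological concentration, with half-life as supporting evidence.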